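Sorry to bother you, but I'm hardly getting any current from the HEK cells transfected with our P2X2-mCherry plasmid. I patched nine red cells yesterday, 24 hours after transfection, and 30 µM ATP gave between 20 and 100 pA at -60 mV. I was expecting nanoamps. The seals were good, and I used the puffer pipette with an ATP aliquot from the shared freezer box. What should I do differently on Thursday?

My first bet is that too little ATP is reaching the receptors, from either a bad aliquot or a poor puff. You're right to expect nanoamps, as 30 µM is around the P2X2 EC50. On Thursday, make fresh ATP, puff 100 µM onto a red cell, and then bath apply the same solution to that cell.

- If both responses are large, the old ATP was probably degraded or mislabeled. Compare old and new at 30 µM to confirm. Make your own 100 mM stock of the disodium salt, adjust it to about pH 7.3 with NaOH, and freeze single-use aliquots. Dilute into bath solution on the day.

- If only bath application works, fix the puffer. Use a 2 to 5 µm tip about 20 to 50 µm upstream of the cell, with 3 to 5 psi for one or two seconds. A little Fast Green in a separate test puff will reveal a blockage or a plume that misses.

- If both are small, check the recording conditions. Confirm whole-cell access, with clear capacitance transients and series resistance below about 15 MΩ, since a good seal doesn't guarantee a good break-in. Use pH 7.3 with about 2 mM calcium and 1 mM magnesium, because alkaline solution and high divalents reduce the response.

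- If those are fine, suspect the construct. Red cells don't prove that receptors reach the surface, so look for a fluorescent rim, sequence the plasmid and try 48 hours of expression. If untagged P2X2 works and the fusion doesn't, change the linker or express mCherry separately.

If you can, transfect a dish with untagged P2X2 plus GFP a day or two beforehand, so you have both a positive control and a fallback. Choose moderately bright, isolated cells, allow about two minutes between applications, and park the puffer well away while sealing, since leaking ATP can desensitize the receptors before you record.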